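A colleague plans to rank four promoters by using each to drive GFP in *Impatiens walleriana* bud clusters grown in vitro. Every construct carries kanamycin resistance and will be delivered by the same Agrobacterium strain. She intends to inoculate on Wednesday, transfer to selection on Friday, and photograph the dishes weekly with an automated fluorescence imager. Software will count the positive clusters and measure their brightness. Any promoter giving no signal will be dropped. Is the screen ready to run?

The detail that matters is the two-day gap between Wednesday and Friday. Bud clusters of this species show no GFP expression after one or two days of co-culture, while six or seven days gives expression in roughly 30% of explants. On her schedule, a good promoter could be discarded because of the way it was delivered. Treating all four alike doesn't rescue the ranking, since four blank sets of dishes cannot be ranked, and automating the photographs leaves the timing problem untouched.

She should give every construct six days of co-culture, as follows.

1. Bring each bacterial culture to an OD600 of 0.5 in half-strength MS containing 30 g/L sucrose and 0.2 mM acetosyringone, at pH 5.4.
2. Count out clusters about 5 mm wide and submerge them for 30 minutes, then remove the suspension with a pipette.
3. Arrange them on filter paper in 100 mm dishes with no agar, dampening each paper with 40 µL of inoculation medium.
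4. Leave the dishes at 24°C in the dark for six days. Overgrowth is the usual reason for stopping sooner, but this combination appears to keep the bacteria under control on these clusters. She should inspect for it, and for drying, along the way.
5. Move all four sets on the same day to shoot induction medium with 250 mg/L carbenicillin and 50 mg/L kanamycin.
6. Begin the weekly imaging with identical settings, recording positive clusters as a fraction of those inoculated and measuring brightness in the positives. Most clusters will stay dark even when the procedure is working, so a dark majority is no reason to reject a promoter.

Fluorescence is not proof of integration. If she wants permanent lines from the screen, she should elongate and root the fluorescent shoots under selection and check them by Southern blot.

I would approve the screen once the Friday transfer is moved to the following Tuesday.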